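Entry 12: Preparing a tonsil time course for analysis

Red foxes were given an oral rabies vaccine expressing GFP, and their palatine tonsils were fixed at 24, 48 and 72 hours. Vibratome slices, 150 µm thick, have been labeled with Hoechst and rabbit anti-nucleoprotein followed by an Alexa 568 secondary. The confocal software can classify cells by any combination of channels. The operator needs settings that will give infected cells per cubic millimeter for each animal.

GFP and nucleoprotein (N) mark the same tonsil cells at 24 hours, but from 48 hours some intensely N-stained cells have no detectable GFP. Stable N inclusions probably outlast the soluble reporter. A classifier that demands green signal, alone or together with N, therefore drops late cells and can produce false clearance.

Set up the analysis as follows.

1. Find foci on tiled overviews in the N channel. Rescan any slices whose fields were picked by GFP.
2. Collect sequential stacks at 405, 488 and 561 nm.
3. Classify a nucleated cell as infected if its cytoplasmic N exceeds the cutoff from unvaccinated and secondary-only controls.
4. Add GFP status afterward, without letting it exclude any N-positive cell.
5. Divide double-positive plus N-only cells by the whole surveyed volume, including empty regions.

Inspect N-only cells for inclusions, and flag debris or staining restricted to phagosomes. The size of the undercount is not established, so plot the GFP-negative share of N-positive cells at every time. Claims of productive infection need a separate assay.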